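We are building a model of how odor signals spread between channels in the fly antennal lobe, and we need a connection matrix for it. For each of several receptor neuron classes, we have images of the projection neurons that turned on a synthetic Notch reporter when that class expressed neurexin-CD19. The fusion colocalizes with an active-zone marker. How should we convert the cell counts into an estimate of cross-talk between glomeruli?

Labeled cells = detected partners + nonsynaptically activated cells + background. Colocalization cannot show that the middle term vanishes, and neurexin fusions can label other glomeruli's neurons despite presynaptic enrichment, creating false cross-talk.

For known non-partners, the first term is zero. So count labeled uniglomerular neurons outside the donor glomerulus and subtract the count in driverless controls. Any real excess estimates the middle term and disqualifies the ligand. Build the matrix only with a ligand that passes, trying synaptobrevin and syndecan fusions first. Findings vary among labs, so test each construct yourself.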